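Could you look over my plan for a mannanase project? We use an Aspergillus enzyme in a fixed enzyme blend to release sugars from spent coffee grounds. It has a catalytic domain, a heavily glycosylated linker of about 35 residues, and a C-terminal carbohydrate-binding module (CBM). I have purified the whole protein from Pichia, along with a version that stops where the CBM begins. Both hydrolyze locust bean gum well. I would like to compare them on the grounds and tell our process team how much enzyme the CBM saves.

Before you start, clone a version that also lacks the linker. A dangling glycosylated linker can itself hinder hydrolysis of solids, even when activity on gum looks fine, so your pair could overstate the saving severalfold. The evidence is mixed, and some linkers are harmless or helpful, so test yours as follows.

1. Find the final catalytic helix in a model and put the stop a few residues after it, ahead of the linker. Trimming into that helix may destabilize the protein.
2. Express this bare domain in Pichia too. Assay well below the lowest of the three melting temperatures, and lengthen the new construct if it proves unstable.
3. Add each protein to your blend across a hundredfold or wider molar range. Use your process solids loading, since CBM benefits can shrink in thick slurries.
4. Interpolate the dose D needed for the same sugar yield at one time point. Repeat for several yields and estimate the errors.
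5. Give the team D(bare)/D(whole), the fold saving from the CBM and linker together. Also show D(linker-bearing)/D(bare), the factor by which your original pair would have misjudged that saving.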